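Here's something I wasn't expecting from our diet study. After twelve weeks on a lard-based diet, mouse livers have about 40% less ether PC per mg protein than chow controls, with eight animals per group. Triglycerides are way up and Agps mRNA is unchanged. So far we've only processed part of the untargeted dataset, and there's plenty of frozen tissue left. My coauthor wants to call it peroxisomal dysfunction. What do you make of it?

I wouldn't call it peroxisomal dysfunction yet. With triglycerides that high, ether lipids may have shifted into neutral storage forms, or into species you haven't processed. Unchanged Agps mRNA says little about pathway activity.

Finish the dataset first, totaling ether PC, ether PE and alkyldiacylglycerols separately. Palmitate, abundant in lard, can lower newly made ether PC while largely sparing ether PE in cultured cells, though liver may differ. Check diacyl PC and internal standards too, since a parallel drop would suggest normalization, recovery or ion suppression problems. If other ether classes hold steady or rise, redistribution or altered PC composition is more likely.

If they all fall, use the frozen tissue to measure total plasmalogens as dimethyl acetals, the C26:0/C22:0 ratio, and AGPS, FAR1 and PMP70 protein. Low plasmalogens plus a raised ratio would support your coauthor, especially with reduced GNPAT activity. For now, I'd write "reduced hepatic ether PC."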